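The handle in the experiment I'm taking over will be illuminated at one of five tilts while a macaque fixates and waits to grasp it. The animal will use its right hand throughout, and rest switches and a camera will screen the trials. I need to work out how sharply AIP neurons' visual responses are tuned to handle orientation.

I'd worry about movements slipping beneath the camera threshold if I were comparing instructed hands. They can reveal which hand was cued, albeit on the evidence of one animal. Here the right hand does every grasp, so there is no hand instruction to leak, and orientation tuning seems untouched by that problem.

I'll apply the normal screening, align spikes to illumination, average responses at each tilt and estimate tuning width. I'll report the curves as orientation tuning without extra motion controls.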